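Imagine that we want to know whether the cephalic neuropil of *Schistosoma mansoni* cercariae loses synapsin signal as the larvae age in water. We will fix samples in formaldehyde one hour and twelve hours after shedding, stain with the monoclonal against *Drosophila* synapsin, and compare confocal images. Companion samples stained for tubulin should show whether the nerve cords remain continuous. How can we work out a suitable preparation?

Begin with what makes a pixel bright. The target must be present, remain recognizable, be reached by antibody and be detected above background. Our question concerns only the first condition, so preparation must secure the others.

The customary way to improve access is Proteinase K treatment, but in cercariae it impairs synapsin staining. Five minutes at 2 µg/mL also often extinguishes neural tubulin labeling while protonephridia stay bright. Intact nerves could therefore seem to have deteriorated in an apparently well-stained larva.

Digested epitopes are the likeliest reason, though the SDS or post-fixation in that treatment could also account for it. We therefore remove the whole treatment. Tubulin samples get their usual 20–25-minute fixation and none of those three components. Synapsin samples of both ages go through a sequence that works regardless of the cause.

1. Preserve the tissue for 2 hours in artificial pond water with 4% formaldehyde (final concentration).
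2. Open it to antibody with 1% SDS in PBS for 20 minutes, using neither enzyme nor post-fixation.
3. Rinse, block and incubate with the synapsin monoclonal.
4. Bind peroxidase-conjugated secondary, diluted 1:100, for 2 hours at room temperature.
5. Wash for 2 hours to clear unbound conjugate.
6. Develop with fluorescein tyramide at 1:50, which separates signal from noise better than Alexa Fluor secondaries do.
7. Image the neuropil, cords and commissures. Match development times and microscope settings across ages, and treat amplified brightness as semiquantitative.

This fixation and permeabilization pairing is serviceable, without having been shown to be the best.

Anyone wishing to retain digestion can divide one fixed batch between the full treatment and a mock missing only enzyme, add reference animals prepared by steps 1–2, and stain for synapsin and image all alike. Weakness confined to digested animals identifies the enzyme, which should then go. A weak mock as well calls for the whole reference protocol. Equally good staining permits digestion for that antibody and detection method alone, while weakness throughout calls for checking the antibody and detection.

For our age comparison, we will leave every sample undigested.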